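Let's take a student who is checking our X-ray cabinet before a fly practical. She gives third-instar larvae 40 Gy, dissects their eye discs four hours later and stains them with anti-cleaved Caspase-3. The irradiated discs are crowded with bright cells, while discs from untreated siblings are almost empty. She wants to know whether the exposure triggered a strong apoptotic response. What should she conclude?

A hasty write-up would err by adding that untreated discs have no apoptosis. This antibody can show induced death clearly while missing normal death. For a claim about baseline, you would check your own controls with anti-cleaved Dcp-1, which may reveal more, although laboratories disagree about that.

But look at her question. It concerns the response to a heavy dose of radiation, and Caspase-3 staining serves well there. She should image both groups at identical settings, compare the labeled area per disc and report that irradiation induced apoptosis. She needs no second antibody.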